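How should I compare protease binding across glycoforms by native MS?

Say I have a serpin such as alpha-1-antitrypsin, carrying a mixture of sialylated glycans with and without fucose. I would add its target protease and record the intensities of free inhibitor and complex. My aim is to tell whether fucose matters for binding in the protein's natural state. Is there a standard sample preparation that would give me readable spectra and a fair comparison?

The usual preparation is a neuraminidase digest, on the assumption that a fucose effect must survive if the fucose does. That assumption fails for M1V alpha-1-antitrypsin with elastase. Its monofucosylated form gives relatively more complex before digestion and loses that edge afterward. The cause is unsettled, and other pairings need their own check.

Measure both before and after digestion. Put both samples in 200 mM ammonium acetate with the same less-than-equimolar protease dose. Taking one genetic variant at a time, pick glycoforms that differ only by a fucose (146 Da), bearing in mind that two fucoses weigh almost the same as one sialic acid. Work out complex/free intensity for each, then divide the monofucosylated value by the non-fucosylated value. Repeat independently.

Before switching to digests alone, include a sample incubated without enzyme and require all three to agree, with scatter smaller than any effect you care about. If you can resolve only the digest, describe only the digest. When digestion shifts the result beyond scatter, go with the untreated protein.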